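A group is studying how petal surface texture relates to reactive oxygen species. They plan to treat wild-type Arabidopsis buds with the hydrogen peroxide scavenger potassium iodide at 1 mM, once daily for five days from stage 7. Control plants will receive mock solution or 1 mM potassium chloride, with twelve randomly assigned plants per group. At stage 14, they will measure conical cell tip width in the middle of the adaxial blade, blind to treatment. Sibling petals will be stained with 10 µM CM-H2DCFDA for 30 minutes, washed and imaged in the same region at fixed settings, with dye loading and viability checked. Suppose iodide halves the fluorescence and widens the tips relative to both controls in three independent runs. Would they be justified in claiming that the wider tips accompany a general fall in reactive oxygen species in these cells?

The wider tips look secure to me. Random assignment, blind measurement and three independent runs leave little room for bias or chance, and the chloride control accounts for added potassium and salt. The dimming is also hard to blame on dead cells, poor dye uptake or inconsistent imaging, since viability and loading are checked and the region and settings are fixed.

Could iodide be dimming the dye directly? It does quench fluorescein dyes by collision, but halving their emission takes concentrations on the order of 100 mM. With 1 mM applied and the petals washed, the cells would have to accumulate it enormously, so I expect that contribution to be small.

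I have more trouble getting from less oxidized dye to less reactive oxygen in general. Hydrogen peroxide, superoxide, singlet oxygen and hydroxyl radicals have different chemistries, and this probe does not add them up. It responds poorly to superoxide, and even hydrogen peroxide oxidizes it mainly through peroxidases or metal catalysts. The treatment cannot supply the missing breadth, because iodide was chosen to remove peroxide. Superoxide lies upstream of peroxide, and removing the product need not lower the precursor.

Suppose, then, that peroxide fell while superoxide stayed level or rose. The group could see exactly this halving, in every run, with every control clean. They could also see it if iodide competed with the dye for peroxidases while peroxide changed little. Reporting a general fall would lead readers to think superoxide had dropped too, and since the two species can affect plant cell growth differently, that could misdirect the explanation of tip shape. I think lower peroxide is the likeliest reading, but I cannot tell from these data what superoxide did.

So I would not accept the general claim, which would need independent measurements of other species, starting with superoxide. They should run the experiment as designed and, given this result, report that wider tips accompany reduced CM-H2DCFDA oxidation, consistent with lower hydrogen peroxide.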